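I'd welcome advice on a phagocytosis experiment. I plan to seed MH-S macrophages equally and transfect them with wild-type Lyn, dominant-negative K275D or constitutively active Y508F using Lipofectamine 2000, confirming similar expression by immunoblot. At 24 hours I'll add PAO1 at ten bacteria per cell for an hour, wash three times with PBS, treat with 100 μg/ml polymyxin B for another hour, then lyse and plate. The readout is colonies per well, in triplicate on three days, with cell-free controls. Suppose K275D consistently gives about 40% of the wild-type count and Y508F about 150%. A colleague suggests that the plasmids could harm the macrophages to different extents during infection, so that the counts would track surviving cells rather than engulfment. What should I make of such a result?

Your colleague's mechanism would need large losses. K275D wells would have to retain only 40% as many intact macrophages as wild-type wells, and wild-type wells would themselves have to lose at least a third to leave room for Y508F's 150%. PAO1 can damage macrophages, letting polymyxin reach their contents, but an hour at ten bacteria per cell allows only one or two bacterial doublings before washing. I would roughly expect losses of a few percent to 15%, with smaller differences between constructs. Lipofection toxicity should be largely shared, and losses on the required scale would visibly thin the monolayer.

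Colonies also reflect intracellular killing. However, with only one to two hours available, killing alone would need an extra half-life or more in K275D cells, and slower killing with active Lyn. That is possible, but less natural than altered uptake, given Lyn's role in phagocytic signalling.

I would read the result as Lyn activity promoting PAO1 internalisation, with K275D reducing recovery by about 60% and Y508F raising it by about 50% relative to wild-type Lyn. Report it as viable intracellular bacteria per well. A viable adherent cell count in parallel wells at lysis would answer your colleague cheaply, and I would expect the ranking to hold.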